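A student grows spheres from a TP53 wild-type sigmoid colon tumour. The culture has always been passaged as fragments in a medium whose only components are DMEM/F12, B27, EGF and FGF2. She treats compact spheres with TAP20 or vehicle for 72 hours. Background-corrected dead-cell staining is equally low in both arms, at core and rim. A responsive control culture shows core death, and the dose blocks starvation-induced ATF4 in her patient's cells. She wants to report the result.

Y-27632 can hide the core death that GCN2 inhibition causes in unstarved spheres with functional TP53.

**When does a negative need repeating?** If that supplement was present, repeat with and without it. Labs' findings are mixed, so check locally.

**Does that apply here?** No, her medium never contained it. She should report no killing detected at this dose over 72 hours.

**Must she restrict glutamine first?** No, that is exploratory, since inhibition may kill or protect starved cells. ATF4 blockade already shows that her drug is active.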